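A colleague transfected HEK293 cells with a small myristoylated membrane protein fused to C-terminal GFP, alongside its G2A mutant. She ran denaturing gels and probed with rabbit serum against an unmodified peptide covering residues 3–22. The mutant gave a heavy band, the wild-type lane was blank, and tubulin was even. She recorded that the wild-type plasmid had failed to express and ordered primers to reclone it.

This pattern can arise when both constructs express well but the serum recognizes only the unmyristoylated one. A neighboring myristate can nearly abolish detection by a polyclonal peptide serum, even on a denaturing blot with Gly2 outside the immunogen. A blank wild-type lane was foreseeable, although the precedent is a single antiserum.

Before recloning, she should probe dilutions of both lysates with anti-GFP. A strong full-length wild-type band would show that the serum missed the protein. If that band is also missing, she should troubleshoot expression.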